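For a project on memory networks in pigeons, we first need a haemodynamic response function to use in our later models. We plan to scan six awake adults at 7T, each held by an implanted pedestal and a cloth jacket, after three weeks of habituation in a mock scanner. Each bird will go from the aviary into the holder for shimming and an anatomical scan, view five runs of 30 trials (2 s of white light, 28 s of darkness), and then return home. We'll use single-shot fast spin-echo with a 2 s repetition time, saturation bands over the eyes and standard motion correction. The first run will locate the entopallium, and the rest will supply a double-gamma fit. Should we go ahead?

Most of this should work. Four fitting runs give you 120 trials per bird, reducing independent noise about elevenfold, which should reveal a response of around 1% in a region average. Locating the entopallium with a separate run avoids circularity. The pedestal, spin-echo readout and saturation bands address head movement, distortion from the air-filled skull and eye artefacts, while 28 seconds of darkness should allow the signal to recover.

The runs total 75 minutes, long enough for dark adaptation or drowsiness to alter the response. Even a loss of amplitude would matter, because my noise estimate assumes that all 120 trials contain a response. How many will, if the animal has nothing to gain by watching? A camera could count the lost trials, but it could not restore them.

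A small amount of experimental evidence indicates that habituated birds readily close their eyes and nod off, and that small water rewards help keep them engaged with very little head movement. Neither point follows from first principles, and the loss from dozing has no reliable figure.

I would therefore replace passive viewing with rewarded viewing. Under an approved protocol, remove water overnight and present about 0.2 ml at the beak tip during each light, with no response required and free access restored afterwards. Monitor drinking with a jaw sensor, starting in the mock scanner, to reveal whether each bird stays engaged through five runs. Your localiser and double-gamma fit can stay, with the result labelled as a response to light plus water.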